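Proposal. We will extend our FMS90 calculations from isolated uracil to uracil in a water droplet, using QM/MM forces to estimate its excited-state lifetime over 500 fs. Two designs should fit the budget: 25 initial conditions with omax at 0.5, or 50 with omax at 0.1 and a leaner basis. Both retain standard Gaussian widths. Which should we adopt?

Review. The second design economises through a number that bounds acceptance from both sides. Driving such a number to an extreme makes one criterion so strict that it removes necessary candidates along with redundant ones, and no amount of averaging restores them.

Here, children with only slight overlap with the basis would be dismissed as duplicates. I suspect that the lifetime would come out too long, and that the water would get the blame.

Adopt the first design and accept its wider sampling error. FMS90 makes omax both the parent-child overlap to be exceeded at spawning and the limit on overlap with existing functions after back-propagation. Transfer can thus be slowed at 0.1 and at 0.9 alike. Use 0.5, and since the recommended range is empirical, check a few identical droplet starts at 0.4 and 0.6.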